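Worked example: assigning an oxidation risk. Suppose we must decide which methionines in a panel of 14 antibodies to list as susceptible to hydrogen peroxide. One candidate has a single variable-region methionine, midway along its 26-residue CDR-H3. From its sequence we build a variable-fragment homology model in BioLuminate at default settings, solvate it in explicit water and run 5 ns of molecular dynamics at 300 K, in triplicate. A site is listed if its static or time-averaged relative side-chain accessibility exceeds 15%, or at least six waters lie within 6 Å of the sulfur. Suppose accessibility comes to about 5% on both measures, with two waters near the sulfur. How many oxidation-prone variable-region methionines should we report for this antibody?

Taken at face value, the site fails every criterion. Accessibility of 5% is well below 15%, and two waters are well short of six, so the rule returns zero.

However, all three numbers come from the same model, and we need to ask whether that model could have buried a methionine that is really exposed. For a framework residue or one in a short canonical loop, this would be a small worry because close templates exist. CDR-H3 is the hardest loop to predict, and reliability falls steeply beyond roughly 12 to 14 residues. At 26 residues, a close template is unlikely, and the middle of the loop is the part least constrained by its anchors. The sulfur could be misplaced by many ångströms, easily enough to turn an exposed site into a buried one.

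The simulations do not repair this. Five nanoseconds allows side chains and water to relax, but a loop this long can take hundreds of nanoseconds or much longer to rearrange. Three runs from one structure will mostly stay near that structure, so agreement between the static and averaged values is not independent confirmation. Even a correctly placed loop might open often enough for peroxide to react.

None of this proves that the methionine is exposed, since long loops can pack against the rest of the domain. It means that our calculation cannot tell, and this one residue decides the whole count. To settle it, we should treat the antibody with hydrogen peroxide and measure oxidation at this site by LC–MS peptide mapping, alongside an untreated sample. The susceptible Fc methionines provide a convenient positive control.

We should therefore not report a confident zero. The count is undetermined, either zero or one, with the CDR-H3 methionine flagged as a possible oxidation site until it is measured.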